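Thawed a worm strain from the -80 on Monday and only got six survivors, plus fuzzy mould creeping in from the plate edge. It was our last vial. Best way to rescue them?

Pick them off that plate today, before the mould spreads. Six is plenty, since one fertile hermaphrodite can restore the strain.

Move each worm to bare agar on a fresh seeded plate, let it crawl for 30 to 60 minutes to shed spores, then transfer it to its own clean plate. Flame the pick every time, avoid chunking, and keep the mouldy plate's lid off as briefly as possible. Grow them at 20°C, or 15°C if the strain is temperature sensitive. If it needs mating to propagate, keep males and hermaphrodites together.

Seal the original plate, box it separately and check it daily for a week, because stragglers and progeny often turn up. If mould appears on the new plates, just repeat the transfers. Hold off on bleaching until you have gravid adults to spare. You can then put five to ten in a drop of alkaline bleach beside a fresh lawn and move the hatchlings the next day.

Confirm the genotype or marker in each line, especially if there is a balancer or array. Then freeze at least five vials from freshly starved plates rich in L1s, cooling them slowly in a foam box, and keep the strain growing until a test thaw succeeds. Should none of the six breed, try the CGC or the lab that made it.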